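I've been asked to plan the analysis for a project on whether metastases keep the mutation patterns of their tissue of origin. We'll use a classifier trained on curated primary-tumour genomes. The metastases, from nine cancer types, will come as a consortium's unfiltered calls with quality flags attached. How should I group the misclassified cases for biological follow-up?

I'd be interpreting a model's mistakes as biology when its inputs have also changed in processing. A technical error shared by all samples probably drives predictions towards the same destination, which could look like a discovery.

Here a recurring false substitution might make unrelated metastases seem to converge on one tissue. I'd then overstate how much identity they lose.

Before grouping anything, I'll look for one dominant artefact, since a single context-specific miscall can explain most of the accuracy lost on unfiltered data. I'll score flagged-in and fully filtered versions, find trinucleotide classes enriched among failed calls across the nine types, and check for guanine runs or other repeats. Then I'll delete each candidate separately and confirm the best recovery on held-out cases. Only mistakes that survive full filtering go forward, and even those may reflect caller differences.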